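When is a procedure too harsh to leave anything worth measuring? Chemical intuition often answers too gloomily. The link between the protein tag ubiquitin and a cysteine seems unlikely to endure boiling, a gel and overnight digestion. With ample starting material and no reducing agent, however, mass spectrometry can still identify it, because only some molecules need to get through.

Formaldehyde reacts with amino groups, so it seems a poor preparation for antibody staining of a bacterial capsule that bears them. Nevertheless, polyclonal antibodies can bind the fixed capsule strongly, and fixation probably keeps it from washing off. The mechanisms differ, but each treatment spares enough for the detector.

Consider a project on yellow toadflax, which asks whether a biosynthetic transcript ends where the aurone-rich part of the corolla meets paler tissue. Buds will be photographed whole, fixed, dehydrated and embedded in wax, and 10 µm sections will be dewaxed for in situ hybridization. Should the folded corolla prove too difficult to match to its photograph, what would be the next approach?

The matching is needed only if preparation wipes out the original marker, and an abundant marker can suffer heavy losses while staying readable. Aurone occupies the position of the ubiquitin link or the capsule, being apparently too vulnerable to bother seeking. Overlooking it could mean a laborious three-dimensional reconstruction of a boundary that is visible on the slide.

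In the related snapdragon, aurone and anthocyanin patterns can survive as far as the wax section, and disappear during dewaxing and hybridization. The evidence is qualitative and the cause unknown, so toadflax needs its own test.

Examine an unstained section under brightfield with the wax intact. Usable yellow should lie in the expected cell layer and agree between neighbouring sections. If it does, photograph each section then, and again after hybridization, aligning the pairs by anatomical landmarks. Otherwise, photograph small pieces of fresh petal with notches that can be recognised after sectioning.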